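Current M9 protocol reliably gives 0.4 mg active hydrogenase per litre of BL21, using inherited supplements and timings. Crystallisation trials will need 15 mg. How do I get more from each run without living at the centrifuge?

I'd raise the cell density while keeping your strain and induction temperature, since 15 mg currently means nearly 40 litres.

- Try buffered M9 autoinduction with 0.5 to 1% glycerol, 0.05% glucose and 0.2% lactose, filling baffled flasks to one fifth.
- Run 50 mL trials at 18 to 22 °C against your usual protocol, with standard and tripled iron. Harvest at 24, 40 and 48 hours.
- Separately compare your usual nickel with 1, 5, 25 and 100 µM. The best dose differs between labs and systems, and more can lower activity.
- Choose by total activity per litre, checking specific activity too, because extra protein may be immature.
- Assay the pellet and column flow-through for recoverable losses.

A threefold gain would leave about 13 litres, or two or three runs. Freeze the pellets at minus 80 °C and purify them together. If flasks plateau, borrow a fed-batch fermenter.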